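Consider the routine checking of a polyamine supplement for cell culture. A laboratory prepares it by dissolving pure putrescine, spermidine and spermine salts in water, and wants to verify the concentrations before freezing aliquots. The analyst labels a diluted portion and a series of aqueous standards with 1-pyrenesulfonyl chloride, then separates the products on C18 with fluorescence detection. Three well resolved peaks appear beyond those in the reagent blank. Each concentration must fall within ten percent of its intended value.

Integrate one peak for each amine and read its concentration from the corresponding standard curve. Confirm the assignments with individual standards, and fit area against concentration. For the supplement, subtract the fitted intercept from the measured area, divide by the slope and multiply by the dilution factor.

More elaborate integration is needed when a sample labelled with this reagent contains histamine. That amine can yield three separate fluorescent products of the same doubly labelled mass, possibly because of its imidazole ring. Their areas must be summed, and the last must be resolved from cadaverine. The supplement contains only linear polyamines, however, and each gives a single peak when fully labelled. Three peaks are therefore the complete result, and nothing needs summing.

Ordinary care is sufficient. Label samples and standards together at about pH 9.6 and 60 °C for 15 minutes with a few hundredfold excess of reagent, and quench with proline. Aqueous standards suit this aqueous sample, as a spiked portion can confirm. Compare the mean of replicate preparations with each specification.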